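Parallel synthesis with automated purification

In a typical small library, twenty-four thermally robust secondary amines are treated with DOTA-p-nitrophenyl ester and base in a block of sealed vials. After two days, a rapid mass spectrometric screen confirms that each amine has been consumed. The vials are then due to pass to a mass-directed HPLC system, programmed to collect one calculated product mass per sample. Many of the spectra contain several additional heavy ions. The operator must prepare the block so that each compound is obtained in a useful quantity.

A mass-triggered collector rejects whatever it has not been told to find. In these couplings, that can include conjugate whose chelator bears one to three surplus p-nitrophenyl groups. The collected fractions may look excellent while recoverable material runs to waste.

Before loading the queue, screen every vial for amine + 386.18 + 121.02n, taking n from 0 to 3. Transfer vials showing any of the three heavier forms to a block at 70 °C and stir for 3 hours, which converts them to the target. This must precede evaporation or acidic dilution, as loss of base is expected to slow the reaction. Vials without adducts need no heating. Scaffolds of doubtful stability require a trial aliquot, and those sensitive to warm base must be excluded.

Rescreen after cooling, because one unoptimized condition may not suit every member. Return incomplete vials to the heat with hourly monitoring, withdrawing any that decompose. Once the heavy ions have given way to product, dry the samples and start the C18 runs, retaining fractions of at least 95% purity without adducts or metal complexes.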